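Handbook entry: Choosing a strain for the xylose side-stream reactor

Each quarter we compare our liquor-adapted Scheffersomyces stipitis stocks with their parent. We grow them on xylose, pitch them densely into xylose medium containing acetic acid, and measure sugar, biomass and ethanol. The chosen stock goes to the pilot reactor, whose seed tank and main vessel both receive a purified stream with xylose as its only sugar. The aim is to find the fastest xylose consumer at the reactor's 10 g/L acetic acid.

Uptake in a densely pitched flask largely reflects the enzymes that cells bring from their preculture. When a process makes cells use glucose before xylose, a xylose preculture can hide improved switching and even reverse the ranking, so both preculture sugars need testing. Our reactor's cells live on xylose from the seed tank onward. They have no switch to make, and the usual assay is the right one.

1. Grow all stocks and the parent on 50 g/L xylose, because production cells also arrive induced.
2. Harvest at a matched stage and wash without sugar, so culture age and carryover do not distort the comparison.
3. Pitch at an optical density of 40–50 into 60 g/L xylose with 10 g/L acetic acid. Match pH and aeration, since both affect uptake.
4. Divide the fall in xylose concentration by elapsed time and mean biomass concentration. End the shared interval before any flask exhausts its xylose, or fast strains will be underrated.
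5. Rank against the parent, then check ethanol yield and volumetric rate in the actual stream, where growth may differ.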